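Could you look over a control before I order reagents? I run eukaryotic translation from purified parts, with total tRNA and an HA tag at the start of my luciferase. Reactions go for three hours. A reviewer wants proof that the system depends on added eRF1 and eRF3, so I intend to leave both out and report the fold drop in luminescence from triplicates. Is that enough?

Put half of every reaction on an anti-HA blot and look for longer products when the factors are missing. Luminescence may barely fall, apparently because ribosomes eventually read through the stop and make an extended enzyme that still works.

Choose the gel by counting codons to the next in-frame stop and the transcript end, at 0.11 kDa each. Examine whole lanes, since the product may be scattered. Then add RNase A to an aliquot. Persistent upper bands point to extension, whereas bands that drop indicate peptidyl-tRNA, which is best sought at neutral pH beside a known stalling construct.

Omit an elongation factor as your true negative, and confirm the shift with a second protein. Triplicates may miss a modest activity change, as you need about 16 × (SD / difference)² independent reactions per condition. Address carryover by blotting cell-derived components for both factors, with standards down to one fiftieth of your dose.

Laboratories differ on how much activity survives, so compare light and band size in your own mixture before answering the reviewer.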